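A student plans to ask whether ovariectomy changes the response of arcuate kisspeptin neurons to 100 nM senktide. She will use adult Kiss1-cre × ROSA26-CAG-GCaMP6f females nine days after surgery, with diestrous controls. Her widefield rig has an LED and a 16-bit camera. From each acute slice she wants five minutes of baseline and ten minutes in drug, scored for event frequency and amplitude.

**Can she choose the LED setting on a control slice and assume it will serve throughout?**

No. At rest, ovariectomized tissue from these mice gives several times as much fluorescence as diestrous tissue. That is so even though the promoter is constitutive, blots show no obvious extra indicator, and baseline events are no more frequent. Senktide also evokes more fast events and a greater increase in amplitude after ovariectomy. A larger response on top of a higher baseline might exceed the camera's range, which would understate the very difference she wants to measure.

**How should she choose her settings?**

She should first test slices from two or three mice in each group, using identical illumination, exposure and gain, with nothing saturated at rest. After subtracting background, she compares stretches without events. She then adds senktide and searches for pixels stuck at 65,535.

One setting is acceptable only if stimulated ovariectomized slices remain below that ceiling while controls remain well clear of noise. Failing that, she leaves exposure and gain alone and tunes the LED for each slice until the baseline histograms agree, keeping their 90th percentile under 20,000 counts. If controls were to need an LED setting of 45%, she should expect ovariectomized slices to need about 15%, or considerably less.

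**Once baselines agree, what else does a fair comparison require?**

Controls will be receiving more light, so she must note the power delivered to each slice and compare fading between groups. Matching also hides the resting brightness difference. To report that, she needs an additional image of every slice at a shared setting that saturates none of them.

For events, she calculates ΔF/F0 = (F − F0)/F0, with F0 as the resting signal. Higher resting calcium is one unproven explanation for the brightness, and it would alter this ratio too. She should therefore report frequency alongside amplitude, and describe the amplitudes as changes in fluorescence relative to each cell's own baseline.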